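Can a T cell kill a tumour cell without being prompted to multiply by it? It can, possibly because division needs extra stimulation that tumours supply poorly. A screen that selects receptors only by multiplication against tumour cells therefore discards some that enable killing. In general, a test that asks for an additional response overlooks whatever cannot supply it.

**Exercise**

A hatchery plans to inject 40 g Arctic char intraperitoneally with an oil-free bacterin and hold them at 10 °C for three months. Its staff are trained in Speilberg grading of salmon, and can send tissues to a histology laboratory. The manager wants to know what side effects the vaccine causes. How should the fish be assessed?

**Solution**

The familiar scale makes recognition of one injury conditional on another, so injuries occurring alone would be undercounted. Tissue reaction corresponds to killing, the thing we care about, and adhesions to multiplication, the thing observed. Char with free but pigmented organs could pass as unharmed.

Speilberg grading includes pigment only at grades 5–6, and rainbow trout given plain bacterin develop pigment without adhesions. Whether char do so needs checking.

Sample vaccinated, buffer-injected and uninjected fish early and late, for example at three and ten weeks. Beside the Speilberg grade, score pigment and adhesions independently as 0 (none), 1 (single), 2 (moderate) or 3 (extensive). All these scores miss fluid and microscopic fibrin, so record distension and fluid directly, and stain the injection site, anterior kidney, spleen, liver and heart with martius scarlet blue. To find out whether the scale misses harm in char, compare each finding in low-scoring vaccinates with controls from the same sampling.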